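# Checking transposon excision lines for hidden loss of function

In Drosophila, a Minos excision line can lack detectable protein even though the element has excised completely and sequencing finds no coding change. Judging by PCR band size alone could lead you to discard a useful allele or adopt a mutant as your control.

One example is the neurexin allele nrx[313], whose defect lies in that gene. Its only identified change, on thinly documented sequencing, is a tiny deletion in conserved intronic DNA about 3 kb from the insertion site. This may remove a regulatory element, or it may be a bystander to an undetected rearrangement.

How often such alleles arise isn't established, and may depend on the gene and transposon. With any excision or editing method, however, a PCR product reports only on the amplified stretch. By default, check protein or phenotype in every line you use as a control.

The following procedure is a workable way to recover such alleles, though not a proven improvement on PCR screening.

1. Collect lines with lost or altered transposon marker expression.

2. Validate your antibody on animals lacking the gene. One affinity-purified neurexin antibody works at 1:500 on neuromuscular junctions of embryos raised at 25°C until 22–24 hours after egg laying.

3. Stain your intended control and, if you are seeking more alleles, lines with normal-sized bands that you would otherwise discard. Use homozygotes or animals carrying the excision over a deficiency, beside wild type and a known null. A few normal results cannot exclude rare cases.

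4. Cross any line with reproducibly low signal to a deficiency and an independent null, and score staining and phenotype. If it complements, suspect a background mutation or staining problem. If it fails to complement, keep it, test rescue with a cDNA, and stain any remaining lines. These tests identify the gene, but not the causal DNA change. Absent staining also cannot distinguish a null from a strong hypomorph.

5. Sequence the gene region, including introns, alongside wild type and a phenotypically normal excision. Check noncoding changes for conservation, and look for rearrangements too. Keep a genetically confirmed allele even if its sequence looks harmless.

PCR remains right for confirming that the element has left its site, tracking a known deletion, or finding a defined coding deletion. An excision line with normal sequence, protein and phenotype is a proper control.

If PCR supplies the alleles you need, stay with it and verify your control. If it yields none, or staining is easy, stain every line before discarding any.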